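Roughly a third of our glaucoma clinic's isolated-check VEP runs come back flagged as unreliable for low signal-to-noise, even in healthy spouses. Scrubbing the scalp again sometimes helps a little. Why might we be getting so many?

My best bet is that the response is too small for such a short recording. Isolated-check tests typically use low contrast and only seconds of data, so even healthy older eyes can sit near the cutoff. Still, a third is high, and the modest benefit from scrubbing suggests that contact is only part of it.

Look first at what is shrinking the response. Blur, cataract, small pupils and dry eye all weaken the stimulus, and spouses are usually as old as the patients. Correct for the actual screen distance with trial lenses rather than varifocals, watch fixation, and test before tonometry or dilation. Keep the room consistently dim, and check the display calibration.

Next comes noise from the patient. These tests often run near 10 Hz, within the alpha band, so a drowsy person's own rhythm can bury the response. Chat between runs and prompt them just before each. Neck and jaw tension also add noise, so support the back and ask for a slack jaw.

Then check the electrodes. Measure their positions from the inion, part the hair, and aim for similar impedances below 5 kilohms, including reference and ground. If you see mains hum or dropouts, try new leads and move nearby power supplies.

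To separate these, test five healthy people of your patients' age twice at the usual contrast and twice at 30% or more, comparing amplitude and noise separately. Small responses on a quiet background that pass at higher contrast suggest weak signal. Large waves near 10 Hz suggest alpha, fast fuzz suggests muscle, and jumps suggest contact. Sorting old failures by operator and date may also expose a technique or equipment problem.

If failures persist, ask the manufacturer about longer recordings or higher contrast, either of which needs matching norms, and rely on fields and OCT meanwhile. Also ask what triggers the flag. In some protocols low signal-to-noise is itself the abnormal result, so repeating until a patient passes could hide glaucoma.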